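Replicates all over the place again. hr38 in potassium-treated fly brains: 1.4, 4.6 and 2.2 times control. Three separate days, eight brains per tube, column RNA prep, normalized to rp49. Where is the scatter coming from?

My best bet is variable induction in your controls, since dissection itself can raise hr38. Compare ΔCt across days separately for control and treated tubes. Your whole spread is only 1.7 cycles.

If the controls move, keep dissection time and time of day fixed, and rest the brains for an hour before stimulating. If the treated samples move, suspect timing, because hr38 may still be rising. Use one batch of potassium saline and stagger tubes so the interval to lysis is exact. If technical replicates differ by over half a cycle or Cts exceed 30, use more cDNA and check a no-RT control.

All three days show induction, averaging about 2.4-fold geometrically. If you harvest at an hour or earlier, try 90 minutes of continuous potassium, since the response builds slowly and a small shift is easily blurred by noise. Next time, run two tubes per condition, build up to five or six days, and test ΔCt paired by day.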